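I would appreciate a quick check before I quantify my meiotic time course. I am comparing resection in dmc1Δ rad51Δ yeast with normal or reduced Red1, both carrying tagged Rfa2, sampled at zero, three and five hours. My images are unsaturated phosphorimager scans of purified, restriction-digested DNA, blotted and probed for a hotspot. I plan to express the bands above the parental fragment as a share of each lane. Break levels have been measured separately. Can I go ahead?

Yes, go ahead. Red1 comparisons run into trouble when resection is inferred from total Rfa2 staining in spreads, where protein clumps in DAPI-poor regions add signal that does not report resection. Your probe detects purified DNA, so those clumps contribute nothing and need no correction.

For each lane, subtract background, divide the signal in the upper bands by the lane total, and subtract that strain's zero-hour fraction. These bands arise when long tracts destroy restriction sites. Compare matching times, interpreting the values alongside the break levels you already have.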